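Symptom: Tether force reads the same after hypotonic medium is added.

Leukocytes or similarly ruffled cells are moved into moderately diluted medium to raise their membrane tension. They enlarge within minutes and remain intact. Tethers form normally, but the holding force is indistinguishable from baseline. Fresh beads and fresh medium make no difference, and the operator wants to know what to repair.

Likely cause: The reading may be correct. Surface folds can apparently supply area at almost constant tension, so enlargement does not guarantee a higher force.

Action:

1. Compare the area needed with the area stored. For rounded cells, A/A₀ = (V/V₀)^(2/3). Twice the volume needs about 60% more surface, while neutrophils have roughly 100% spare. With such a margin, expect an after-to-before force ratio near 1.0.
2. Test the instrument with a known perturbation, such as Arp2/3 inhibition in wild-type cells, which should lower force.
3. Record the same cells before and after dilution, with time-matched volumes and an isotonic sham. Collect enough pairs for the confidence interval to exclude the smallest change you care about.
4. If you need higher tension, dilute progressively until force leaves its plateau, monitoring cell integrity.

Until you measure a rise, do not credit any effect of the treatment to tension. Reports from different labs conflict, and small or brief increases can escape detection, so establish the response in your own cells.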